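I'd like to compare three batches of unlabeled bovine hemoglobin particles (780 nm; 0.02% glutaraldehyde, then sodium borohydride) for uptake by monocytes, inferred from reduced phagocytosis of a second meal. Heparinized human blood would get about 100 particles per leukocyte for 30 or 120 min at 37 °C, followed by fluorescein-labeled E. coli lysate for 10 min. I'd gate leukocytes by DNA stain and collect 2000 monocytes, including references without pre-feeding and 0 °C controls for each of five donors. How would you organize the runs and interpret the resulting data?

Your readout is a fall in green fluorescence, so particle autofluorescence could hide uptake. Glutaraldehyde does create fluorescent adducts, but you use little, borohydride reduces them, and heme quenches emission. Masking would require a sizeable fraction of the bright bacterial signal, which is unlikely. Blood's own background is shared with the reference, and a particle-fed tube without lysate will confirm that both are small.

Reduced feeding could also reflect injured cells or depleted opsonins. Serious depletion is unlikely at this dose in whole blood, and stable monocyte recovery and scatter would argue against injury.

I'd go ahead, testing all three batches on each donor's fresh blood at matched particle counts. Stagger pre-feeding so the lysate incubations coincide, with vehicle references and 0 °C controls for both durations. Stop on ice, quench surface fluorescence, lyse red cells, and gate on DNA, then scatter or CD14. Record percent positive and median fluorescence of all monocytes, since intensity can fall while most remain positive. Subtract the cold background, normalize to the time-matched reference, and compare batches within donors. Greater suppression indicates greater relative uptake, and deepening by 120 minutes suggests continued ingestion. No drop means no detectable interference, although slight uptake remains possible.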